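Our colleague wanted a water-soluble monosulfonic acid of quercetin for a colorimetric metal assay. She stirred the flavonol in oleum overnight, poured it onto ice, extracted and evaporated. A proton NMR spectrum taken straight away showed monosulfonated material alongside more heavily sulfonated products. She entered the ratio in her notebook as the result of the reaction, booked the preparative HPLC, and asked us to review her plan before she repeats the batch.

The plan assumes that the ratio is fixed, but sulfonation is reversible, and hydroxyl-rich rings may shed sulfonic acid groups once out of oleum. With emodin, the di- and trisulfonated products both disappear in about three hours at room temperature, leaving essentially one monosulfonic acid. Separating immediately could mean discarding material that would have become product.

She should stir the next crude, all of it, in acetonitrile/hexane at room temperature. She should not neutralize or rigorously dry it first, since leftover acid and water may drive the change. With an internal standard present, she should record spectra at the start and after one and three hours, sampling both layers and any solid. Each mole fraction is that compound's integral per proton divided by the sum of those values for all components.

The evidence comes from emodin alone, so her own time course must set the endpoint. She can purify when the polysulfonated signals vanish, stopping sooner if free quercetin grows, and assign the position by two-dimensional NMR. If nothing moves, the HPLC booking is justified.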